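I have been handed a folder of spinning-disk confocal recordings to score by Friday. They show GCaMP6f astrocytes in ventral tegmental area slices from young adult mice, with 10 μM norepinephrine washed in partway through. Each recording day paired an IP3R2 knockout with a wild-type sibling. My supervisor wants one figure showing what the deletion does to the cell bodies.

I'll open the wild types first. This dose can recruit almost every soma, yet some preparations seem unresponsive even to much more, and nobody knows why. Unless ours respond, flat knockouts tell me nothing.

Plotting percent active is tempting, but both bars could sit near the top. Knockouts may simply trade big oscillations for a plateau roughly a third as tall. That isn't well established, so I'll check it on this microscope. I'll calculate (F − F0)/F0, taking F0 before the drug, and plot maximum and area beside example traces.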